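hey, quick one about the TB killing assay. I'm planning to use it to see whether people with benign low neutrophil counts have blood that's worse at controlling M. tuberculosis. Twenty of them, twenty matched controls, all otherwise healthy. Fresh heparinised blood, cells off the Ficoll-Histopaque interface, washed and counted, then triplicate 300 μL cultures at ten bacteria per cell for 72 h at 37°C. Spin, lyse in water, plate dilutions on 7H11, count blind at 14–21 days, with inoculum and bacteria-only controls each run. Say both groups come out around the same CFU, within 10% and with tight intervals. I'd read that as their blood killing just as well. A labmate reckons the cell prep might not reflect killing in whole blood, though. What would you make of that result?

Each preparation step does something to the comparison. Heparin prevents clotting and is the same in both groups. Ficoll-Histopaque, however, sorts cells by density: lymphocytes and monocytes stay at the interface, while neutrophils pass to the bottom with the red cells. Washing then removes the donor's plasma, including complement, antibodies and antimicrobial proteins released by neutrophils. Counting and dosing at ten bacteria per cell further removes differences in cell number per millilitre of blood.

The loss of neutrophils matters most, because their number is what defines the two groups. They normally make up roughly half or more of blood leukocytes, but typically only a few percent or less of a fresh interface preparation from a healthy donor. A severalfold difference between donors is therefore almost entirely erased before the bacteria arrive. For this to be harmless, neutrophils would have to contribute essentially nothing to mycobacterial control in blood. That cannot be assumed, since they take up the bacilli and carry antimicrobial peptides, and it is the very point under test.

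The inoculum and bacteria-only controls would still look fine, because they check the bacteria and plating. Tight intervals would only make the mononuclear cell comparison precise. Similar counts are the expected result whether or not the low-neutrophil donors' blood is worse at control.

The labmate is right. The result would show that equal numbers of mononuclear cells from the two groups restrict M. tuberculosis similarly over 72 hours, leaving the whole-blood question unanswered. The assay should instead use fresh, unfractionated heparinised blood, with the same blood volume and the same inoculum per volume for every donor, plus a differential count on each sample. Scaling the inoculum to leukocyte count would partly cancel the deficit again. Neutrophil depletion and add-back in a subset would then test whether any difference is due to those cells.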